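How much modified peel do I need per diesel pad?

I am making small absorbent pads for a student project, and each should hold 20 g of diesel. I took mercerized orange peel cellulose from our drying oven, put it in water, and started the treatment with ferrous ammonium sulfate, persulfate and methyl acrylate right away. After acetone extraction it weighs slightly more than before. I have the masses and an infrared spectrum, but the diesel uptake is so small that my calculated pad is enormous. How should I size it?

Remake the material before sizing anything. Diesel uptake depends on heavy grafting, and your tiny mass gain says you have very little. Oven drying probably closed the pores, hiding the reactive sites despite mercerization. A day in water can make the difference between gaining almost nothing and nearly doubling in mass.

1. Stir 0.5 g of dry fiber slowly in 100 mL of room-temperature water for 24 hours. This is the change that matters most.
2. Leave it in that water, fit a condenser and work in a fume hood. You can leave air in the flask.
3. At 40 °C, add equimolar ferrous ammonium sulfate and potassium persulfate, then stir for 10–15 minutes. A few millimolar each is a starting guess that you will need to tune.
4. Slowly add distilled methyl acrylate to 0.24 mol/L and keep the mixture at 55–65 °C for two hours.
5. Wash with water, Soxhlet-extract with acetone for 72 hours and dry. Extract again to make sure no more loose polymer comes off.
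6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass. Check that the band near 1735 cm⁻¹ has grown relative to your mercerized peel.

Aim for roughly 90% grafting. Fiber that has gained only a quarter of its weight may still take up practically no diesel, whereas heavily grafted fiber may hold around four times its weight. The evidence for those figures is thin, so measure replicate portions of your own product with a fixed draining time.

Uptake is (drained oily mass − dry sorbent mass) / dry sorbent mass. Divide 20 g by that value to get the filling per pad. If you reach 4 g/g, you will need 5 g, plus a margin for variation between batches.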